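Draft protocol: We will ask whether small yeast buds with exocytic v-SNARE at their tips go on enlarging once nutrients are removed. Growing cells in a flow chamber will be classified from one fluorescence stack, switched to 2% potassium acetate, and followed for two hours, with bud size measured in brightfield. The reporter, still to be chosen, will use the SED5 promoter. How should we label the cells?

Comments: Relying on one of two paralogs through a stress can mislead, because its signal may vanish while its partner's persists. Weakly expressed GFP-Snc1 does turn diffuse in acetate, for unknown reasons. Following starved compartments takes GFP-Snc2, which stays bright, and an integral marker such as Drs2, since peripheral ones may detach.

Here, though, fluorescence has done its work before the acetate arrives. Snc1 marks small bud tips during growth, and its later dispersal cannot change either the classification or a brightfield measurement. The customary reporter will do.

1. Tag Snc1 at its N-terminus with GFP.
2. Take the stack in growth medium and classify the small buds.
3. Switch to acetate and measure the same buds in brightfield.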